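Glance at a mutant lamin glowing neatly around a nucleus, and you might declare that it assembles into the normal meshwork. You could be wrong. Many lamins carry a greasy tail that fastens them to the nuclear membrane even when assembly is poor.

You could misread a leaf in the same way. Bleaching around veins that make a silencing RNA suggests healthy transport between cells. Yet it can persist in transport mutants, probably because the RNA takes a detour through sap. Making the RNA in the leaf's skin forces it through the channels under test.

In each case, you see the defect clearly only after excluding the other route.

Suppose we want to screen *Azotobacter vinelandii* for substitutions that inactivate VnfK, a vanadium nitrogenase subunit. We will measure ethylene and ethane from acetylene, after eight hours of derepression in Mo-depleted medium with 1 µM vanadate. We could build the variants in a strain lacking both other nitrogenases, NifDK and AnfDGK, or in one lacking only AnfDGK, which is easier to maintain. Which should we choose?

We are scoring damage to one component by a product that another might supply, and such scores miss defects. NifDK is our greasy tail, our detour. Leave it in, and essential residues could look dispensable.

Choose the strain without NifDK. In this medium, cells missing vnfDGK and anfDGK entirely can still give parental ethylene, even down to the 0.6% ethane fraction. They pile up NifDK, plausibly fitted with vanadium cofactor, so ethane cannot certify your variant. Grow the strains with ammonium, wash and derepress them, and compare each with unmutated VnfK in the same background. Include a triple deletion, which should read like a cell-free blank.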